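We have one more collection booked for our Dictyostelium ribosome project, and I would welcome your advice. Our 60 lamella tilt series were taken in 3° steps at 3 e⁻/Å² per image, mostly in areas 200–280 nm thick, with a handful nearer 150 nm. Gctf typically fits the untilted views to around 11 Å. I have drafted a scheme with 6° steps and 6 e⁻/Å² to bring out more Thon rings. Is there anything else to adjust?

Keep your 3° scheme and make the lamellae thinner. Doubling the dose in this range should lift Gctf's confidence score, yet leave the untilted fits ending about where they do now. Their limit is tied to thickness, plausibly because rings from the top and bottom of the slab fall out of step. Steps of 6° would also make ribosomes harder to find by template matching.

Start by listing score and fitted resolution separately for the image in each series where the lamella lies flat. Add the thickness from each reconstruction, and graph resolution against it. Your areas near 150 nm are especially useful, since they show what thinning might offer. Choose the thickness that gives the fit you need, and polish to that or target regions already there. Staying under roughly 180 nm is a reasonable first aim for averaging, though no sharp CTF boundary is known.

Thickness does not explain all the scatter, so reconstruct a few early series and make sure that they are both thinner and fitted to finer resolution.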